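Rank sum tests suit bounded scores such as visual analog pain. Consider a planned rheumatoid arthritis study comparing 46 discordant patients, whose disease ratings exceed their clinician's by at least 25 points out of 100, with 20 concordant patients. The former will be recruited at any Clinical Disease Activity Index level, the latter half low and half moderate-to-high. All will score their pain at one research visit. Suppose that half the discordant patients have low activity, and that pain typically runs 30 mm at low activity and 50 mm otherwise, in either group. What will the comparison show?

The obvious expectation is that the two groups will report similar pain, so the rank sum test should find no significant difference.

Because the groups are recruited differently, pooling across activity levels could undo this. Active arthritis hurts more, and a group containing more active patients would score higher even if discordance had nothing to do with pain. That requires the mixes to differ, however, and here they match. The discordant group has 23 patients with low activity and 23 with higher activity, while the concordant group has 10 of each. Each therefore averages roughly 40 mm, halfway between 30 and 50 mm. The unequal group sizes affect precision but do not favour either group in the ranking.

The first reading holds. With similar spreads, a randomly chosen discordant patient has about an even chance of reporting more pain than a concordant one. Expect heavily overlapping scores, similar mean ranks and a nonsignificant result, apart from the usual 5% chance of a false positive at the 0.05 threshold.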